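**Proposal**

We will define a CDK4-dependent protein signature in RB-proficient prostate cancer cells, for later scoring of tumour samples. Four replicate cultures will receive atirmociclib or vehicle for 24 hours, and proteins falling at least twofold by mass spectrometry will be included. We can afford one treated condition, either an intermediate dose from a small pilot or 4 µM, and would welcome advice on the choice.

**Review**

The signature is defined by subtraction, so it inherits everything that the drug does. When an inhibitor also reaches a neighbouring process with an opposing effect, real dependence is concealed. Bafilomycin, used to reveal proteins arriving in lysosomes, can instead leave them in the Golgi, probably because it disturbs acidity there too, and lysosomal delivery is then undercounted.

Here the neighbours are the other cell-cycle kinases. Cells arrested in G1 lose cyclin B1 and FOXM1, while cells held in G2/M are rich in them. A mixed population could miss your twofold cutoff, and you would discard some of the best members of the signature.

I recommend the intermediate dose. Several E2F-regulated proteins that atirmociclib suppresses in the middle of its range partially recover at 4 µM, probably through other CDKs, although the responsible kinase is unidentified. Please set your pilot's twofold dilutions against the compound's inhibition constants for the whole family. Blot for both proteins, measure DNA content, and follow growth in an RB-deficient line. Commit the spectrometry to a dose near the trough that gives G1 accumulation, reduced RB phosphorylation and little activity without RB.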